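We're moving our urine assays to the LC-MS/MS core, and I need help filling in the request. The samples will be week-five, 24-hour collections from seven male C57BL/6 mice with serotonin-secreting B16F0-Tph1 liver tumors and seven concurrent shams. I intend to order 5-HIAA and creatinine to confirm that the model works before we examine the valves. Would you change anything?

I would add serotonin. These mice can excrete near-normal amounts of 5-HIAA even as their right heart valves enlarge, so a better detector could still give you a misleading negative. Serotonin itself can show the difference. Have the core verify with spiked urine that it can quantify it, then compare log(serotonin/creatinine) between the tumor and sham groups. Results aren't consistent across labs, so examine both markers in your own samples. Order all three analytes, and if serotonin is the only marker to separate the groups, make it primary and report 5-HIAA with it.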